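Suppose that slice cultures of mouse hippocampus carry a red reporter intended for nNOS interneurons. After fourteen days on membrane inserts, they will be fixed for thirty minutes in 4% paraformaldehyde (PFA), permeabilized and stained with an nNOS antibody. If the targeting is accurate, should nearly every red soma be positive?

The prediction assumes that an antibody can reach its site after the surrounding proteins have been locked together. Tight packing can leave a site present but unavailable. In electron microscopy, certain antibody fragments bind lone subunits of HIV envelope protein yet leave stabilized assemblies bare, probably because adjacent subunits bury the site.

Crosslinked neighbors may similarly conceal nNOS. In tissue fixed straight from the mouse, 4% PFA leaves little more than a third of labeled inhibitory somata positive, against about three quarters after brief 1% PFA. Those proportions may not carry over to cultures, but suspect a shortfall that could be mistaken for poor targeting.

Thirty minutes cannot be assumed gentle enough, so lower the concentration as well. Fix sister cultures briefly in 1% PFA, choosing the shortest time that preserves shape and reporter, and stain both sets together. Greater overlap at 1% would implicate fixation. Pyramidal cells may then stain, making them unsuitable negative controls. Even this count will be a lower bound, because nNOS can appear in processes while the soma stays blank.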